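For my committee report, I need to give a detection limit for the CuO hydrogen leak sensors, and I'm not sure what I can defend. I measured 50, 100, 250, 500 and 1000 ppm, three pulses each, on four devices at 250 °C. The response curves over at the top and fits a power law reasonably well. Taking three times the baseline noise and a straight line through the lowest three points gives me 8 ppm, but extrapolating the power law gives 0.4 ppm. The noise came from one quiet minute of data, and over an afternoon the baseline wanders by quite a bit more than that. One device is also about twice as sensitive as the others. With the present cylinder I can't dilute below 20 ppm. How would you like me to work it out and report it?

I would report 50 ppm as the lowest concentration demonstrated, provided those pulses clearly exceed the drift, and give a separate, labelled estimate of the detection limit. Neither present figure is defensible yet. The 0.4 ppm extrapolates two decades below your data, where the power law may fail, and both rely on an unrepresentatively quiet minute.

Recalculate the noise from the afternoon's baseline. Cut it into windows as long as a real measurement, ideally 20 or more, and analyse each exactly like a pulse, with the same baseline correction. The standard deviation of these blank responses includes the drift that matters. Divide three times that value by the slope from zero to the 50 ppm response. This is conservative for a curve that bends over, and avoids the intercept of your three-point fit.

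Do this for each device with its own noise, then give all four values, the median and the worst. Keep the sensitive device in, since it may also be noisier.

If you can spare a day, run 20 and 30 ppm with seven to ten pulses each, interleaved with air blanks using the same valve switching, flow and humidity. If every 20 ppm pulse exceeds the blank mean by three standard deviations, you can claim 20 ppm as demonstrated. Testing lower needs a weaker cylinder, and one ten times more dilute would reach 2 ppm.

For the report, you could write: "All four devices detected 50 ppm hydrogen at 250 °C, the lowest concentration tested. Extrapolated detection limits were X to Y ppm (three standard deviations of the blank, including drift) and have not been verified experimentally." Add that 50 ppm is 800 times below hydrogen's 4% lower flammability limit, which is ample for a leak alarm.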